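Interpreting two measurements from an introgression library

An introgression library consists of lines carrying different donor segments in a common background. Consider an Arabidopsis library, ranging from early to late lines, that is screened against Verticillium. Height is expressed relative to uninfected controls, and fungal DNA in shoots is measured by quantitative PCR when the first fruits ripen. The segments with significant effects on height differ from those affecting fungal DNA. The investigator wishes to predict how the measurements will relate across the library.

Traits assigned to different segments may still covary through development time. Before predicting independence, record days to maturity in the controls, correlate this with each trait, and multiply the two coefficients. The product is the correlation expected from development alone.

Where late lines retain less height and contain less fungus, both coefficients are negative and their product is positive. The least stunted lines then tend to be the more heavily colonised. Such trends are loose, and may be weaker for DNA than for fungal outgrowth on agar, so both coefficients must be estimated in the library itself.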